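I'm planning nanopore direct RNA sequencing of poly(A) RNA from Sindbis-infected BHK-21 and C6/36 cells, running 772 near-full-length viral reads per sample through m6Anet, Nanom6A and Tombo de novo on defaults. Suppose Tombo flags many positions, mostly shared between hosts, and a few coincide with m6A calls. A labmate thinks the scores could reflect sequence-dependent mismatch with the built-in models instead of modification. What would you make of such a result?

Imagine these sites later proved unmodified, despite good coverage and agreement between hosts and programs. The unchecked step would be the comparison with expected current. Tombo de novo flags departures from a canonical model, which fits some sequence contexts poorly. Both samples have the same viral sequence, so those errors recur in both, and 772 reads simply make them more reproducible. Only a small percentage of an 11.7 kb genome needs to misfit to yield hundreds of flags, which is entirely plausible.

Overlap with m6Anet and Nanom6A adds little reassurance. They examine the same signals at DRACH-type motifs, so their errors can be correlated, and a few overlaps with a long Tombo list are expected by chance.

I think your labmate is probably right about most of the flags. The result would establish neither conserved modification nor its absence. Sequence unmodified in vitro transcripts of the same viral sequence, with the same chemistry and similar depth, then run all three programs and a direct sample comparison such as Tombo's. Discard sites that also score in those transcripts, and confirm any remaining m6A candidates with an independent site-specific method such as SELECT or GLORI.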